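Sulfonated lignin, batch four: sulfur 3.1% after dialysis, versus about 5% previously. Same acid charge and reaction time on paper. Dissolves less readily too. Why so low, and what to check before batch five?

My best bet is that the acid was effectively weaker, through damp lignin or a bottle that has taken up water. Low sulfur and poorer solubility together suggest real undersulfonation, so an analytical error is less likely.

1. Water got into the reaction. The same charge on paper can hide a large difference in acid strength. Measure loss on drying of the feed at 105 °C and titrate the acid. Dry the lignin to constant weight under vacuum at 50 to 60 °C, and use a fresh bottle.

2. Temperature or mixing differed. A cool run or lumpy slurry leaves material unreacted, while hot spots condense lignin into a darker, less soluble product. Check for changes in scale, vessel or addition rate. Sieve the feed, add it gradually and log the internal temperature.

3. The lignin changed. A new lot may be more condensed or carry more ash or carbohydrate. Compare lot numbers, ash and starting sulfur, since kraft lignin typically brings 1 to 3% of its own. Return to the old lot, or acid wash a feed that is high in ash.

4. The dialysis differed. A higher cutoff or longer run loses small, highly sulfonated chains, usually with a drop in recovered mass. Restore the original membrane and dialyze to a consistent conductivity. Check earlier batches for free sulfate too, as it could have inflated their figures.

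Start by comparing yields and records, then resubmit batch four beside a retained good sample, dried identically. Conductometric titration after ion exchange will confirm whether the sulfonate content really differs.

Before committing to batch five, run three one-gram trials: current materials as they are, dried current lignin with fresh acid, and dried old lignin with fresh acid. Recovery in the second points to water, and recovery only in the third points to the feed. If all three work, suspect heating or mixing at scale. If none does, revisit the dialysis before increasing the acid charge.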